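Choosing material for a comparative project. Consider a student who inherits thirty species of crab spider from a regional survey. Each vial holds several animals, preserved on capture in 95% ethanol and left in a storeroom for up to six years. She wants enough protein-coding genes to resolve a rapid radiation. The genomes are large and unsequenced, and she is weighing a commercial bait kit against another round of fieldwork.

Her first move should be to extract RNA. Dehydrated spiders can retain overlapping transcript fragments sufficient for roughly 90% BUSCO recovery, possibly counting partial genes, and thousands of shared orthologs. Baits recover only their targets, while fieldwork costs seasons.

Keeping vouchers, she should grind whole blotted animals over liquid nitrogen, extract each in 900 µl of TRIzol with 8 µl of glycogen, and sequence and assemble amplified cdna from the best extracts. Since reliability is poorly known, a pilot should include her oldest vial. Only repeated failure justifies turning to DNA or recollection.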